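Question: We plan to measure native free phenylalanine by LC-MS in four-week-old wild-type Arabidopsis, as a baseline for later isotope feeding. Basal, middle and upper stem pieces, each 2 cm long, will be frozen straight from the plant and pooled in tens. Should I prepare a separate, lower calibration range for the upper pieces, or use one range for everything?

Best answer: Sharing a range assumes that you know roughly what each part contains. Such expectations run high when they come from a total that includes other things, much as an antibody blot overstates DNA:RNA hybrids by also detecting double-stranded RNA.

That happens with label fed through a cut stem. Uptake minus assumed consumption greatly overpredicts the upper free pool, probably because the base captures label and uses it faster when fed. Beyond the first 2 cm, its concentration falls some 20- to 30-fold.

Your pieces, though, come straight from the plant, and you're measuring the endogenous pool. That is roughly uniform along these stems, and no uptake budget enters into it. Use a single calibration series bracketing tens of nmol/g fresh weight for all three positions.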